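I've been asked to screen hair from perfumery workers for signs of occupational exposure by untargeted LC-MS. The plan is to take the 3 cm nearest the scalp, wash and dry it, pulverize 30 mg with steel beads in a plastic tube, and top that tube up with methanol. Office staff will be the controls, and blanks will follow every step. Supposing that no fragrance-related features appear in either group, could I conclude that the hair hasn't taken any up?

An absence is only as convincing as my ability to see, so I should ask what else gets into the extract. One thing does stand out: the vessel is abraded first and soaked afterwards. Roughened plastic gives up its own ingredients to an organic solvent, and abundant foreign compounds can crowd scarce ones out during ionization.

In this job, steel scores the wall, methanol leaches it, and the scarce compounds are the very ones I'm after. The error would run toward missing an exposure. Treating the controls identically doesn't help, because a suppressed peak can vanish from both groups. Nor do the blanks, which tell me what to delete but can't replace anything. I don't know which compounds would suffer, or how badly, so I couldn't conclude that there was no uptake.

I'll change the plan so that methanol never enters a tube that has been milled, however good its grade. I'll tare a clean tube, pour in the dry powder with the beads held back, and weigh it before adding 1 mL of methanol. Whatever clings to the old wall stays there, unscraped and unrinsed. Blanks will get milling and a mock transfer. Recovery will vary from person to person, so I'll report every feature as intensity per milligram of powder actually transferred.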